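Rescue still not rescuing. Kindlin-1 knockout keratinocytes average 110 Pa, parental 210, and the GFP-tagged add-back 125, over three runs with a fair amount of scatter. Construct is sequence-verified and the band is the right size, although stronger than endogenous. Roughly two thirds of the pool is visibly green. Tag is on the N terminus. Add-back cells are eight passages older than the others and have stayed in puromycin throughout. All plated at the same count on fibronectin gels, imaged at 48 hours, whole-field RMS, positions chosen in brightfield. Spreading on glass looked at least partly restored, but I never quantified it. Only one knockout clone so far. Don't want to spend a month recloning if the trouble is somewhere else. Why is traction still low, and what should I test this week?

My best bet is that the pool is hiding a partial rescue, with a third of cells apparently negative and others overexpressing enough kindlin to disturb adhesions. Dilution alone isn't sufficient, though: full rescue in two thirds would give about 175 Pa.

Next I'd suspect coverage and culture history. Puromycin and extra passages can slow growth or encourage differentiation, and emptier fields lower whole-field RMS. Traction may also drop as a sheet closes, and not equally in every line. Check cell coverage in your existing images today, and compare RMS within the covered area separately for open and closed fields. A clonal defect comes third. N-terminal GFP is generally tolerated by kindlins, so I'd leave the tag alone.

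This week, drop puromycin for three days, or thaw earlier add-back cells, and plate all three lines sparsely on one gel batch. Measure the next day, recording GFP, area and traction for about 30 single cells per line and 60 from the pool. Its nongreen cells are your control for culture history. Quantify spreading alongside, and check that GFP reaches paxillin-positive adhesions.

If dim cells rescue and bright ones don't, sort for low expression. If all green cells rescue, the trouble was the mixed pool, coverage or culture conditions. Confirm any rescue at your usual coverage, since sheets may behave differently. If GFP misses adhesions, try an untagged construct. If it localises but traction stays low at every level, suspect the clone, and test rescue in a fresh bulk knockout before committing to recloning.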